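A plant pathologist would naturally assume that a fungal protein is irrelevant if pairing it with an immune receptor does nothing. But some proteins suppress the cell death that another fungal protein triggers. Leave out that trigger, and they have nothing to suppress.

Likewise, an extract can leave pigmentation genes unchanged in isolated pigment cells, yet induce them when a trace of a hormone from neighbouring skin cells is supplied. Both tests omit a natural circumstance on which the activity depends.

**Exercise**

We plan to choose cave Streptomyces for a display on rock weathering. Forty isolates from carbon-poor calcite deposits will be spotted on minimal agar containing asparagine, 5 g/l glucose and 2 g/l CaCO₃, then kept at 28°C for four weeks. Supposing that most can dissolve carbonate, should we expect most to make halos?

**Solution**

This test also removes a natural circumstance, scarcity, and abilities tied to a missing circumstance go unseen. Dissolution corresponds to the hidden activity, and lean conditions to the trigger or hormone. The likeness is only one of pattern, and here the correction is to take something out.

We may well get halos from only a minority, and so discard good candidates. For unknown reasons, glucose suppresses clearing by many cave Streptomyces on minimal medium, although it promotes clearing on dilute nutrient agar.

Make minimal agar with 2 g/l CaCO₃ and no added sugar the primary plate. Pair it with the glucose version, since a few strains may need sugar, and score growth and clearing separately at four weeks.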